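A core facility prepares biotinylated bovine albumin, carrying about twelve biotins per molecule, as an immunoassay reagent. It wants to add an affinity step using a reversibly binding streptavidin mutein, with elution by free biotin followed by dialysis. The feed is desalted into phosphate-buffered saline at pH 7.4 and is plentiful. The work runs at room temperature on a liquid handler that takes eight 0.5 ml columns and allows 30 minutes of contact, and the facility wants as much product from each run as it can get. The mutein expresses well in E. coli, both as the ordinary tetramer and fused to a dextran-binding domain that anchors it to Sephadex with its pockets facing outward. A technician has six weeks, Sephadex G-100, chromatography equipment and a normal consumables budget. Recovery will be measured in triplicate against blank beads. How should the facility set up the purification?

With plentiful feed and fixed column volume and contact time, output depends on how much albumin each half millilitre can bind and release. The fusion is attractive because it needs no coupling chemistry and presents its pockets outward, but orientation helps only where the proteins can reach. Sephadex G-100 is a sieving gel that admits albumin to only a small part of its interior, and a tetramer carrying four extra domains would be largely excluded. The fusion would probably coat the outside of the beads and leave most of the bed unused. The soft gel may also compress under flow.

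Comparison with blank beads would not reveal this. A thin, active coating could give excellent percentage recovery from a small load and negligible background, while yielding very little per column. Crosslinked 4% agarose has much larger pores, so both the ordinary tetramer and albumin can use the interior within 30 minutes. Random amine coupling will disable some pockets, but the gain in accessible volume should comfortably outweigh that loss, although the margin is uncertain. Covalent attachment also reduces the risk of mutein leaking into a biotinylated reagent.

Twelve biotins per albumin could allow attachment at several points and slow elution. That risk applies to either support, and excess free biotin should progressively displace a reversible binder by preventing reattachment. The feed is already desalted, so competing biotin should be minor, and its pH and temperature are suitable. Dialysis is already planned to remove the eluent.

The facility should purify the ordinary tetramer and couple it to purchased NHS-activated 4% agarose, starting near 5 mg per ml of gel, which fits both the budget and the six weeks. The triplicate test should use quenched agarose as its blank, load to breakthrough and elute with about 5 mM biotin, including a ten-minute pause. Milligrams eluted per column should then set the routine load for all eight positions.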